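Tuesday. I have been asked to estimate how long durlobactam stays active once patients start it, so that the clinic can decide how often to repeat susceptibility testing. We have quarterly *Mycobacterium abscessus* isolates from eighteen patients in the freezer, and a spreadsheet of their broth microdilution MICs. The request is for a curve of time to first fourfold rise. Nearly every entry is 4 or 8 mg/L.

I need to remeasure these isolates by agar dilution before drawing any curve. In laboratory strains, PonA1 loss can lift the agar MIC more than sixteenfold while broth barely moves, so the spreadsheet could be hiding the very events I am counting. I will spot each series beside its baseline and a susceptible reference on 7H10 with doubling durlobactam concentrations from 1 to 128 mg/L, and read at five days. An event will be an independently repeated rise of at least fourfold on agar, although its clinical meaning remains unknown.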